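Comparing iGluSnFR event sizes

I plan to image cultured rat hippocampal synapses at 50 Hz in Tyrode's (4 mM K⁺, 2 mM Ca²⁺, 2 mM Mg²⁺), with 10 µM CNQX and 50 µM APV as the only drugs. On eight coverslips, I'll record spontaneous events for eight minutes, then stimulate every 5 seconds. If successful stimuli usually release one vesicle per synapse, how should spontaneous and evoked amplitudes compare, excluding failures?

Spontaneous and successful evoked events should have about the same amplitude, with largely overlapping ΔF/F distributions and an evoked-to-spontaneous ratio near one at the same synapses.

iGluSnFR reports the glutamate released locally. A spontaneous event normally represents one vesicle, so an evoked success that also releases one vesicle gives a similar signal. Excluding failures removes the effect of release probability on the average, although occasional two-vesicle responses may add a small upper tail. Five seconds between stimuli leaves little facilitation or depression.

Without tetrodotoxin, some events counted as spontaneous could follow action potentials. However, CNQX and APV block the excitatory transmission that drives most firing in these cultures, so such events should be uncommon. More importantly, a stray spike would usually release one vesicle at a successful synapse, just as your stimulus does. It could raise the apparent spontaneous frequency, but it would leave the amplitude comparison essentially unchanged. Across the eight coverslips, paired amplitudes should lie close to the line of equality.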